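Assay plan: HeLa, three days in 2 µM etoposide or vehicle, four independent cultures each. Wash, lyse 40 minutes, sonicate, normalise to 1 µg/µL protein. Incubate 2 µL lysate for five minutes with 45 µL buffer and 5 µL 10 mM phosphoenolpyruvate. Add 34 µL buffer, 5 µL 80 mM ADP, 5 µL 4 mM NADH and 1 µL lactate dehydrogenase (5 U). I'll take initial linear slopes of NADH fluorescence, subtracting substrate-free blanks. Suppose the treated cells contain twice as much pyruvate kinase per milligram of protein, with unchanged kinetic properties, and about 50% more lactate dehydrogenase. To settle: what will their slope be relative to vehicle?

Besides pyruvate kinase, the treated lysate brings extra lactate dehydrogenase, which would matter if the coupling step limited the rate. Each well receives 2 µg of protein, containing roughly 0.002–0.01 U of endogenous dehydrogenase against the 5 U added. A 50% rise therefore changes coupling capacity by about 0.1% or less. The added enzyme also exceeds the likely pyruvate kinase activity by hundreds of times or more, so both reactions report pyruvate production.

Fluorescence could differ too. NADH at about 0.2 mM can absorb enough excitation light to make the response nonlinear, but both groups start at the same concentration, so their initial slopes share the same conversion factor. Washing and roughly fiftyfold dilution of the lysate leave too little drug or cellular material to alter it appreciably. Background NADH oxidation need not be equal between groups, but each lysate's substrate-free blank removes it.

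Both groups receive about 0.5 mM phosphoenolpyruvate and 4 mM ADP, and with unchanged kinetics the initial rate scales with enzyme amount. The treated samples should show a blank-corrected fluorescence decline about twice as steep as vehicle, reflecting twice the pyruvate kinase activity per milligram of protein.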